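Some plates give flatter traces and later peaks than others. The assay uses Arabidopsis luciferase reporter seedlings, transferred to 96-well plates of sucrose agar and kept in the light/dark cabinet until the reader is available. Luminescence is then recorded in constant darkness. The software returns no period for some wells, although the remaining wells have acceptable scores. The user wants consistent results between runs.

Rhythms recorded in darkness depend on how long seedlings have already spent in the wells. Each of the first few extra light/dark cycles can increase damping and delay phase by about an hour. After three, roughly a quarter of seedlings may be impossible to fit, so more recovery time is unlikely to help.

Change the schedule first. Finish entrainment on the growth plates, transfer at about six days old late in the light period, and record from that dusk. Stagger sowing and transfer so that no loaded plate queues for the reader.

Then rescore existing runs by FFT nonlinear least squares, using a common window of at least three cycles. Averaging only successful fits hides the weakest seedlings. Report the percentage that failed, and calculate mean relative amplitude error (RAE) as (sum of fitted RAEs + number of failures) / total seedlings. Higher values mean weaker rhythms.

The evidence for this effect is narrow, so confirm the diagnosis by plotting your controls' phase, failures and mean RAE against days in the wells.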